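An analyst testing for papillomavirus integration might assume that any break in the viral genome will lower the PCR signal. In fact, a short target reports only disruptions within its own span. Integrations that break the genome elsewhere go uncounted unless further targets cover those regions.

A microscopist may equally expect the lectin IB4 to reveal all microglia, the brain's immune cells. In mixed rat cultures it shows round ones clearly while branched ones can fade into the background. In both cases, a supposed total includes only the forms that the detector can register.

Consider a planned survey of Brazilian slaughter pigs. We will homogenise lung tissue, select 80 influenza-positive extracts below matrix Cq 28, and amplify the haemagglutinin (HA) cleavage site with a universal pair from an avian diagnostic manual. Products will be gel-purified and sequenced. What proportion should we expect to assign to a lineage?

The single pair corresponds to the lone target or stain, and the pig lineages to the different breaks or cell shapes. A forecast based on viral load is therefore likely to be optimistic, and poorly recognised lineages would appear rare.

The analogy supplies no percentage. In European swine swabs, universal HA primers validated mainly on birds can yield only about 15%, failing even on strong samples, probably through mismatch. Lineage-specific pooling brings the cumulative figure near 75%. These estimates are rough, and for Brazilian lungs they justify only suspicion.

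To settle it, align recent Brazilian sequences by lineage. In place of a more degenerate universal pair, design one pair per lineage spanning 180–230 bases, and pool at 0.2 µM per primer. Run both methods on known positives of every lineage, and forecast from that pilot.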